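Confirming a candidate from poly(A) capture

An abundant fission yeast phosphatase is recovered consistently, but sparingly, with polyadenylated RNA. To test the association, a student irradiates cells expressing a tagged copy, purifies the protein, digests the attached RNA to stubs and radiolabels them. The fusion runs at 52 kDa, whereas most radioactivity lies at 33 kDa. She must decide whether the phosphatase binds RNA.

Most people would measure at 52 kDa and dismiss the rest as contamination, overlooking any minor form that binds well. Instead, probe the same membrane for the tag, expose it long, and match bands at every size, using untagged and unirradiated controls. Divide each species' net radioactivity by its own unsaturated tag signal. A faster form, even one present without UV, may arise after lysis. Before reporting a subpopulation, exclude cleavage by testing whether lysate incubation strengthens it or protease inhibitors weaken it. The blank main band may still bind RNA that labels inefficiently.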